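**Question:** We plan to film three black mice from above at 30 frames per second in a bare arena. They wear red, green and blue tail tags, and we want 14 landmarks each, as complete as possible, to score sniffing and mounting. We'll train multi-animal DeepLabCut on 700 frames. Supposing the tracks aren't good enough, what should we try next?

**Best answer:** Your software has to sort parts among individuals, and you care most about the moments when those individuals overlap. A method that finds parts first and decides ownership afterwards can lose a part whenever its owner is unclear. That is probably why multi-animal mode drops points and swaps identities during contact.

Sniffing and mounting put one mouse's nose against another's body, so your gaps will cluster in those bouts, and you will undercount them. It's tempting to label thousands more frames, but in practice that barely helps.

Since your mice are distinguishable and always in view, try a single-animal project, which can recover more correct points in contact. It predicts every named point, so you put identity into the names. Set `multianimal=False` and define `red_nose`, `green_nose`, `blue_nose` and so on, making 42 parts, with skeleton links only within each mouse. Label all three in every training frame, include plenty of contacts, and add about 200 frames per round until held-out accuracy levels off.

The evidence is limited and comes from version 2.2.3, so test both projects on hand-labeled contact scenes kept out of training. Choose by correct points divided by all hand-labeled points, which makes every gap count as a failure.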